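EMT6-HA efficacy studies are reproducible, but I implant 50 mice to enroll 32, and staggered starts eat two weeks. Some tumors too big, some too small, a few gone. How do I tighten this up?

The likeliest fixable cause is uneven implantation, with immune rejection of HA accounting for the tumors that vanish. Plot your existing day 7 volumes by injection order and operator. A trend suggests cell handling, scatter suggests technique, and growth followed by shrinkage suggests rejection.

- Standardize the cells by using one bank, a fixed passage after thaw, and log-phase cultures above 90% viability. Keep them on ice, mix before loading each syringe, and inject within 30 to 45 minutes.
- Have one person inject anesthetized, age-matched mice at the same site, using 50 to 100 µL and pausing before withdrawal. Cold 50% Matrigel often evens out take, but can alter immune infiltration.
- For regressions, pilot your current dose against two and four times as many cells, with eight to ten mice each. Include parental EMT6, since losses confined to the HA line implicate the antigen. Confirm HA expression and your benchmark treatment response before switching.
- If rejection persists, pilot one 200 µg intraperitoneal dose of depleting anti-CD8 at implantation against isotype. CD8 cells return in about three weeks, so confirm recovery in blood before treating, though EMT6 may outgrow your window first. Immunotherapy responses might stay impaired, so compare responses and CD103-positive resident tumor-specific CD8 cells with undepleted, treated controls.

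Then replace rolling starts with one randomization day, when the mean reaches about 100 mm³. Accept a predefined range such as 60 to 150 mm³, stratify by volume, and require growth across two measurements so that regressors aren't scored as cures.

Implanting 40 to 42 for 32 is a realistic goal. If the spread persists, keep implanting 50 and take the middle 32 on one day, which still saves the two weeks.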